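A cell biologist hunting for seeds of aggregated α-synuclein, the Parkinson's protein, would naturally assume that reporter cells making the identical variant will reveal them. Yet such cells can stay blank when given extracts of brain laden with aggregates. Possibly the aggregates enlarge too slowly to keep up with cell division.

The general difficulty is that the assay records a seed only after it has built something visible. Seeds that build too little are counted as absent.

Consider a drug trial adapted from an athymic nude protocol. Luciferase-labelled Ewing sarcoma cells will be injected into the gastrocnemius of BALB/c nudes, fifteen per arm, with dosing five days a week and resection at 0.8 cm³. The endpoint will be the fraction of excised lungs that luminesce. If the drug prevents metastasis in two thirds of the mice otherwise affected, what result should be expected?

This endpoint also waits on enlargement. A lodged tumor cell is the seed, the mouse is the culture, and detectable light is the visible aggregate. Changing nude strain can shrink the lesions without evidently changing their incidence, probably through slower growth. Both arms may therefore read near zero, and a useful drug would be dropped.

The cell biologist can try a faster reporter, but here the deposits can be inspected directly. Make histology primary, fixing every lung and reading evenly spaced hematoxylin and eosin sections. Because findings differ between laboratories, first compare sections with imaging in about ten untreated mice. Then power on histological incidence. Distinguishing 60% from 20%, with 80% power at two-sided 5% significance, requires raising each arm to about 23 evaluable animals.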